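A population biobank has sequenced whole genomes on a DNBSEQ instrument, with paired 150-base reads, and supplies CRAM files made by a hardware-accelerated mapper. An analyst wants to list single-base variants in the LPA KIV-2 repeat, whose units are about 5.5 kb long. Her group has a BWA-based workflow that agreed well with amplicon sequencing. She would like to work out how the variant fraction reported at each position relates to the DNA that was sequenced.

Short reads cannot identify their KIV-2 copy, so we pool them on one unit. A variant in k of N copies should appear at fraction k/N.

The pool, however, contains only reads that the genome mapper placed within the extraction boundaries. Suppose it holds v true variant reads, r true reference reads, and m reads from neighboring kringles that carry the alternative base. Then the observed fraction is

f = (v + m)/(v + r + m).

With v = 0, foreign reads making up just 1% of the pool reach the calling limit. Variant reads placed elsewhere reduce v. Realignment neither retrieves those nor reliably rejects m, so f depends on the first mapper, even one advertised as equivalent.

She should therefore group each complete CRAM by read name, convert it to paired FASTQ, and remap genome-wide with her validated aligner, version, options and reference. Next she extracts with strict, subtype-matched boundaries, keeping multimappers, realigns to one unit and calls. Accuracy on this instrument still needs checking against amplicons.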